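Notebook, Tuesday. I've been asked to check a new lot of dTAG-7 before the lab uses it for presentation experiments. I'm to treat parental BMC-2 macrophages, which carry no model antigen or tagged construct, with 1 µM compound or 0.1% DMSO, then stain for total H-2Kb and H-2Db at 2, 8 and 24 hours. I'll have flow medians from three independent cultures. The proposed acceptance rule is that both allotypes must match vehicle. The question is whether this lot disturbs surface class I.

My first thought is whether it's fair to demand a flat H-2Kb. When BMC-2 cells express the degradable model antigen, dTAG-7 raises total H-2Kb, the allotype presenting its epitope. In those cells, a rule like this would fail a perfectly good compound, and I'd have to report the total as a result in its own right.

But that rise requires the antigen, and my cells are the parental line. They have no tagged protein to destroy. Neither allotype changes when these cells get dTAG-7, and that holds whichever explanation of the rise is correct. Flat totals are the right expectation, so the rule can stand as written.

Here is what I need to do.

1. I'll fix the tolerance before starting, using our usual spread between replicate vehicle wells.
2. I'll split each culture into compound and vehicle wells at equal density, with the same final DMSO concentration. Every time point gets its own vehicle well, so changes as the cultures grow won't be blamed on the lot.
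3. I'll harvest each pair together and stain separate aliquots for H-2Kb and H-2Db, with a viability dye and background controls.
4. I'll acquire everything at the same settings, gate on live single cells, and subtract background from each median.
5. For each allotype, culture and time, I'll divide the treated value by its matched vehicle value. I expect ratios near 1 for both stains.

There is no epitope signal to quantify here, so I don't need a degrader-dependent percentage or an untagged-antigen line.

A reproducible rise in either allotype would point to a broader effect of the preparation, and I would hold the lot back and compare it with our old stock. If both stay within tolerance at all three times, I'll sign it off as leaving surface class I undisturbed.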